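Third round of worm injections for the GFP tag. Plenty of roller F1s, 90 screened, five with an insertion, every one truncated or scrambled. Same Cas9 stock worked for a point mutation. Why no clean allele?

My best bet is the donor. Rollers show that your injections work, and five insertions show that the guide cuts. Long inserts are much more prone than point mutations to partial copying finished by end joining.

1. The donor prep or format is poor. Truncated PCR products and damaged DNA give partial inserts. Reamplify from a sequenced plasmid, confirm one sharp band and purify with beads, avoiding UV. Melt the double-stranded donor at 95 °C and cool it just before adding it to the preassembled Cas9 complex, which can markedly improve insertion. Use about 25 ng/µl in the final mix.

2. The arms do not fit the cut. About 35 bp each usually suffices, but they must match your strain, with the insertion ideally within 10 bp of the cut. If it is further away, choose a closer guide or silently recode the intervening stretch.

3. The donor or edited allele is being cut. Check whether the guide target survives in the finished allele. If so, silently change the PAM or several seed bases.

4. Clean alleles are being missed or lost. Flanking PCR favours wild-type and truncated products in heterozygotes, so rescreen your lysates with a GFP primer and an outside primer at each end. If full-length positives are sterile or never transmit, try the other terminus or a flexible linker.

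Before injecting again, align your five alleles to the design. Variable breakpoints suggest incomplete repair or damaged donor, the same failed side suggests that arm, and indels at a surviving guide site suggest recutting.

Next round, pick the two or three plates with the most rollers and screen their non-rollers too, since edits are often in those siblings. If expression should be visible, look for fluorescence first. If that round fails, use a plasmid donor with 500 to 700 bp arms and a self-excising selection cassette, or insert GFP11 with an oligo in a strain expressing GFP1-10.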